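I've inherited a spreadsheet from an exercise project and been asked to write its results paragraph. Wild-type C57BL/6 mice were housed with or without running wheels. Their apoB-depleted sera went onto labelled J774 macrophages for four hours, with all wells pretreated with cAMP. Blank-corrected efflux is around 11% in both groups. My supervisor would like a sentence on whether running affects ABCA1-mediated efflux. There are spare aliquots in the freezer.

It is tempting to write that ABCA1 efflux was unchanged, but these numbers can't tell me that. In mouse serum I should expect ABCA1 to supply roughly 1 of those 11 points, plausibly 0-2. Assuming a human-sized share could exaggerate it severalfold. Running might have halved the component and hardly shifted the total.

For now I'll write, "Total efflux was similar between groups. The ABCA1 share was not measured but is probably small."

That expectation has little evidence behind it, so I should check it with the aliquots. I'll put each on cells kept with and without 0.3 mM cpt-cAMP for 16-18 hours, at least in triplicate. After correcting each four-hour efflux for its own serum-free blank, I'll subtract untreated from treated, keep any negatives, and show both totals too. Lipid-free apoA-I should respond severalfold if induction works. Well-to-well error could approach half the signal, so a pilot must tell me how many wells I need and whether we have enough mice, which are the true replicates.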